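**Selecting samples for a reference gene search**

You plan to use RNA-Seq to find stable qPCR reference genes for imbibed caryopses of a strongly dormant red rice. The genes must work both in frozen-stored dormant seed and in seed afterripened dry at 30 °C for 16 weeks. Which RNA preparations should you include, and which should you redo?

A standard integrity cutoff could exclude every afterripened sample. In at least one red rice, these seeds germinate fully but give RIN 6–7, against 8–9 for dormant seeds.

Arrange acceptance near 6 and pilot both lots. If they differ, re-extract both by a second method suited to starchy seeds. If that closes the gap, adopt it and keep your cutoff. If only the afterripened scores stay low, sequence both groups identically, report RIN as confounded with dormancy, and shortlist stable genes with comparable read coverage in both.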